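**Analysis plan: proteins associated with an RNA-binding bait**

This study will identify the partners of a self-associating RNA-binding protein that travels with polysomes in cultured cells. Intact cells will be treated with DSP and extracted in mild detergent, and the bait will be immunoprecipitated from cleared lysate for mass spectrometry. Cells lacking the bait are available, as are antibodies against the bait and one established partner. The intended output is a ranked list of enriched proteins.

**Dose selection.** The provisional DSP dose will be 10 µM, applied for 30 minutes at room temperature. Conventional doses, about 100 times higher, can render such a bait largely insoluble, so that clearing discards it. Because a short twofold series could lie wholly above the useful range, the pilot will cover 0, 0.5, 1, 5, 10, 25, 50 and 100 µM at fixed cell density and volume.

**Decision rule.** Reducing blots of equal cell equivalents will give Q = pellet signal / soluble signal for bait and partner. We will adopt the highest dose before either Q rises clearly above its zero-dose value, extending the series downward if 0.5 µM fails.

**Verification.** The range rests on limited experience with an FMRP fragment, and solubility alone does not demonstrate crosslinking. We will therefore inspect non-reducing gels for larger species and compare partner recovery against an uncrosslinked immunoprecipitation.

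**Scoring.** Once bait enrichment is confirmed, at least three replicates will be scored against identically crosslinked bait-free cells. Hits will be reported as associations that may be indirect or mediated by RNA.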